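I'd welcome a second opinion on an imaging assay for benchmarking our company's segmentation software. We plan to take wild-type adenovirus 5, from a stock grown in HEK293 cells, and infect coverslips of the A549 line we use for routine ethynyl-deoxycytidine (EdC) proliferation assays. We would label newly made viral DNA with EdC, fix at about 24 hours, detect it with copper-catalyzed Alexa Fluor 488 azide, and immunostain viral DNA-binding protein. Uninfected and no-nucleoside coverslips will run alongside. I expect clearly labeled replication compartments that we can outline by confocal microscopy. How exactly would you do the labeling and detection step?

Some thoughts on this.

The first issue is whether EdC will reach viral DNA. Adenovirus relies on host enzymes to phosphorylate nucleosides, so labeling depends on the cell line's salvage metabolism. These A549 cells already incorporate EdC in proliferation assays, and the viral polymerase draws on the same nucleotide pool. Some EdC may be deaminated and incorporated as EdU, but that product carries the same clickable alkyne.

EdC can also slow replication and damage DNA, although this matters mainly over long exposures. The HEK293 stock brings no label with it, and recombination with the resident E1 sequences is irrelevant to a wild-type virus. Copper damages fluorescent proteins, but none is used, and antibodies can be applied after it is washed out. Host DNA labeling should be limited late in infection and distinguishable by the DNA-binding protein stain. None of these effects seriously threatens the outlines.

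A suitable procedure is to infect at about 5 to 10 infectious units per cell and add 5 µM EdC from 22 to 24 hours. Fix in 4% formaldehyde for 15 minutes, permeabilize in 0.5% Triton X-100 for 15 minutes, and wash with 3% BSA in azide-free PBS. Incubate for 30 minutes in the dark with 5 µM Alexa Fluor 488 azide, 1 mM copper sulfate and 10 mM fresh sodium ascorbate, added last, in Tris-buffered saline. Wash three times, block, immunostain using a far-red secondary, counterstain with DAPI and mount. Acquire the channels sequentially, setting background from the no-nucleoside coverslips. The two signals may overlap imperfectly, since the protein marks single-stranded DNA while EdC marks recent synthesis.

Clearly labeled replication compartments are very likely, and the assay can go ahead as planned.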